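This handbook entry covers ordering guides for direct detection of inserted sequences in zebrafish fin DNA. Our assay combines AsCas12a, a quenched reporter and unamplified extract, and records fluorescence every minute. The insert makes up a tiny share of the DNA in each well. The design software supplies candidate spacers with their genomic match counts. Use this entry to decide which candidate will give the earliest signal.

1. Rank guides by their first eight spacer bases, preferring roughly five or more purines, then low GC. Such seeds are usually slowed least by background DNA.
2. Demote pyrimidine-rich seeds, especially uracil-rich ones, because they tend to be slowed most.
3. Treat match counts as secondary, watching for abundant repeats. Equally frequent decoys can cause severalfold different delays.
4. Run finalists in triplicate with target in wild-type DNA at working concentrations, subtract no-target controls, and select the shortest time to half-plateau. The ranking has exceptions and remains unverified for real genomes and scarce targets.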